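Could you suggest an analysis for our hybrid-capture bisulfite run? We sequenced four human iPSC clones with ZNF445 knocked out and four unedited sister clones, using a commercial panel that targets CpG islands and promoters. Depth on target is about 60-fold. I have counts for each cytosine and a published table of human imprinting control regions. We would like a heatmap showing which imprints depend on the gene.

Settle the intervals before building the heatmap. Capture data come in patches, and the published edges are estimates. A bait can therefore cover imprinted DNA that the table omits, leaving an informative locus apparently empty after intersection.

Start by testing all captured CpGs, requiring 20 reads in each clone, a change of at least 25 percentage points and q ≤ 0.01. Next, view every covered site at each locus, significant or otherwise, including spaces between entries and 1–2 kb of surrounding sequence.

Where unedited clones sit near 50% and knockouts consistently fall far below, fuse the entries across that run or carry the boundary to its final CpG. Go no further, because ordinary flanking DNA would blur the score. Leave other entries alone.

Using one fixed set of intervals, fill each heatmap cell with the mean of 100 × methylated / total reads over all sites passing the depth filter. Supply original and revised scores and site counts, checking that controls remain about half methylated.

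These working boundaries have limited precedent, so validate important ones in fresh clones. They cannot reveal uncaptured DNA or imprints your controls already lack.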